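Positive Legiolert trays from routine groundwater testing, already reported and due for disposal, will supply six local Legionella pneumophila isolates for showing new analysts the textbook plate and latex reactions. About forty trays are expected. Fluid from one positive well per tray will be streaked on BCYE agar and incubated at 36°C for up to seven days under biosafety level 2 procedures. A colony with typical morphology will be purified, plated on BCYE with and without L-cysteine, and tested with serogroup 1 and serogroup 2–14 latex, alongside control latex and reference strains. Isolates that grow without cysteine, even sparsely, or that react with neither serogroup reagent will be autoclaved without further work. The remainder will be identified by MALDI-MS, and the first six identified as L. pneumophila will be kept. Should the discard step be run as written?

I need six isolates that show new analysts clear, typical reactions, and I have about forty trays to draw on. The results are already reported, so nothing I discard can change a finding about anyone's water. The rule could hurt me only by admitting a wrong organism or leaving me too few right ones.

Could I autoclave real L. pneumophila? I could, because a heavy inoculum can carry enough cysteine from BCYE to support sparse growth on the deficient plate. Some true strains also react weakly or not at all with the latex reagents. Those losses would bias a prevalence survey or an assessment of Legiolert's specificity. Here, though, an isolate with an ambiguous plate or no agglutination would make a poor demonstration even if I proved its identity, and I am not recording the discards as false positives.

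Admitting the wrong organism seems much less likely. Other Legionella species also require cysteine, and latex can cross-react, but every survivor must then pass MALDI-MS. Control latex will expose autoagglutination, while purification deals with mixed growth from a well. A faulty batch of medium or reagent could make me reject good isolates wholesale, but the reference strains run alongside would fail too and show me why.

As for numbers, I need only 15% of the trays to yield a keeper. Some streaks may be overgrown and some wells may have lost viability in storage, yet Legiolert is designed to detect this species, and seven days at 36°C allows ample time for colonies. Even if half the trays gave nothing and I rejected half the remainder, I would have ten. Several might be the same local strain, which would not spoil the lesson.

I am confident that the rule suits this purpose, and fairly confident that one batch will supply all six. Retesting the rejects would add days of work and more handling of a pathogen without improving the teaching set. I will run the discard step as written and keep the first six confirmed isolates.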